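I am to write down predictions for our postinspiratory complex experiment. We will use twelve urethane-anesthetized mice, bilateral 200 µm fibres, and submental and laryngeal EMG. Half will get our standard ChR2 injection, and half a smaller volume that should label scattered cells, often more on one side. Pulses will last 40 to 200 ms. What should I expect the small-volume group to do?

My first thought is fewer swallows, with a quiet submental channel on the failures. But that assumes that driving a fraction of a coordinating circuit only changes how often the movement occurs. Making muscles contract and putting them in sequence are different jobs, and a partial input might manage the first without the second.

Here the scattered cells are the partial input, and the sequencing belongs to the swallow pattern generator, which they may engage incompletely. If both muscle groups fire anyway, I will count too many swallows and conclude that the smaller injection works nearly as well.

Reasoning won't tell me the shape of such a response, but there is a provisional description for this preparation. Sparse, uneven expression can produce bursts on both channels, with the laryngeal peak first, that stay inside the pulse and lengthen with it. I will predict that for some of these mice, and give it its own column beside swallow, laryngeal activation and no response.

For each mouse I need water swallows as a timing reference, the lag (laryngeal peak time minus submental), and a regression of burst duration on pulse duration for each response pattern. Swallows must have a positive lag, outlast short pulses and show a slope near zero. Paired bursts with a negative lag and a positive slope go in the new column.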